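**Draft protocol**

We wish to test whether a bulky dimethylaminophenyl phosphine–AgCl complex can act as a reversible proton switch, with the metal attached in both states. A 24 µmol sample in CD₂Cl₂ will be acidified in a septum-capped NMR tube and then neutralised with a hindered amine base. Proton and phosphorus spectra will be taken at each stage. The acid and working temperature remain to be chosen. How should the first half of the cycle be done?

**Comments**

The design assumes that a proton can come and go while a labile linkage nearby stays intact. If one of the linked pieces is insoluble by itself, its precipitation can make cleavage the preferred response to acid. Reversing the conditions may then reassemble the pieces and conceal what happened.

The insoluble piece here is AgCl. Triflic acid expels it and protonates phosphorus even near −70 °C, and HBF₄ probably would too, though it is untested. Base might free the phosphine to redissolve the solid, so recovering the starting spectrum would not prove that the metal had stayed on.

Choose the acid for its anion. HCl preserves the linkage, apparently because chloride joins silver in a soluble ammonium/P–AgCl₂⁻ zwitterion. Whether that species switches back cleanly remains for you to find out.

1. Record reference spectra at −70 °C.
2. Add 6 µL of 4 M HCl in dioxane in a dry ice bath, and transfer cold.
3. Look for the N–H near 10 ppm, allowing for incomplete conversion.
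4. Warm to −60 °C and then −50 °C until the proton-decoupled ³¹P signal becomes a broad Ag–P doublet.
5. Only then recool and add base, keeping the whole cycle at or below −50 °C to avoid decomposition.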